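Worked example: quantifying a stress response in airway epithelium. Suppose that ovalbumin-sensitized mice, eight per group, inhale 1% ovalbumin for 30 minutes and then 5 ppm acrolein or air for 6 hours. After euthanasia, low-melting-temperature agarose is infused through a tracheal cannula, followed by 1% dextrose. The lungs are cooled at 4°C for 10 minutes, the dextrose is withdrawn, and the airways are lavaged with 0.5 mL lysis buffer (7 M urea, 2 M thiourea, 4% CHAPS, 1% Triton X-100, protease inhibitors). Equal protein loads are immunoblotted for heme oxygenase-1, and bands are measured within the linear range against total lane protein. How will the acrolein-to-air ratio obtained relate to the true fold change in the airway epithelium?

I first need to know which cells the buffer reaches. Urea, thiourea and detergents would dissolve alveolar tissue as readily as airway lining, and a large contribution from parenchyma or alveolar macrophages, which express heme oxygenase-1, could distort the ratio. Here, though, the dextrose pushes the molten agarose out into the alveoli, where cooling sets it. Withdrawing the dextrose then leaves the conducting airways open and the alveoli plugged. Mouse airway epithelium is thin and directly exposed, so it should dissolve quickly, while the basement membrane slows access to deeper tissue. With a brief lavage, I expect other tissues to contribute little. Incomplete recovery would mainly reduce yield, which equal loading accommodates.

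I also wonder whether acrolein changes the denominator by adding leaked plasma, mucus or inflammatory cells to the lumen. To halve the apparent induction, that extra material would have to make up half the protein in the acrolein samples. That seems unlikely, because the infusion and withdrawal displace much of the loose luminal material before lysis. Both groups also receive ovalbumin, and sampling about six hours after a single challenge precedes the main eosinophil influx and mucous metaplasia. As a rough illustration, if extra foreign protein made up a tenth of the sample, a true fourfold rise would read as 3.6-fold, leaving the interpretation intact.

The lysate should therefore be predominantly airway epithelial protein in both groups, and the bands are measured in the linear range against a suitable denominator. I expect the acrolein-to-air ratio to approximate the true fold change at that time, averaged over the conducting airway epithelium sampled.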